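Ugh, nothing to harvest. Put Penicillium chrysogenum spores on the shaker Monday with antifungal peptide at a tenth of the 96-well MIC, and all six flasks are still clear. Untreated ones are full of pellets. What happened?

Most likely the peptide stopped the spores from germinating, because a plate MIC doesn't transfer reliably to a shaken flask. Some antifungal proteins added with the spores suppress nearly all growth on the shaker even at a hundredth of the plate MIC. The reason is unclear, since medium, aeration and spore density all change, and richer medium or more spores won't necessarily protect the culture. If the flasks had fewer spores per mL or a lower-salt medium, that could add to it, since cations weaken many of these peptides. The other candidates are a dilution error or something toxic in the stock, such as residual acid or solvent, if your controls didn't get the same vehicle.

Before discarding anything, spin down 10 mL and look under the microscope, checking the glass at the liquid line too. Ungerminated or swollen spores mean arrest or killing, while short germ tubes suggest a delay, and those flasks may yet grow. Wash some spores and plate them on PDA. Plenty of colonies means they were only held back, and few or none means they were killed. Also recheck the arithmetic, compare the pH with fresh medium, and rerun the plate MIC using the same stock, spores and flask medium. A normal result points to the culture format.

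If you want the acute response, grow the mycelium first and add the peptide afterwards. Inoculate about 10^6 spores per mL, shake at 25 °C and 200 rpm for 18 to 24 hours, then divide the young mycelium equally among flasks. Pilot 0.1, 0.5, 1 and 4 times the plate MIC alongside a vehicle control, since established hyphae usually tolerate more, and choose a dose that slows growth without stopping it. Harvest after about an hour for transcripts, or four to eight hours for protein changes. Your untreated pellets are probably too old and dense to use for this.

If you need exposure from germination, which can give quite different expression changes, titrate in twofold steps from 1/16 to about 1/1,000 MIC with an untreated control. The shift for your peptide is unknown, so use your final flask, volume, shaking, medium and inoculum, and extend the series until you get partial growth. Weigh the yield to work out how many flasks you need, and harvest at matched biomass so that you aren't just measuring delayed growth.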